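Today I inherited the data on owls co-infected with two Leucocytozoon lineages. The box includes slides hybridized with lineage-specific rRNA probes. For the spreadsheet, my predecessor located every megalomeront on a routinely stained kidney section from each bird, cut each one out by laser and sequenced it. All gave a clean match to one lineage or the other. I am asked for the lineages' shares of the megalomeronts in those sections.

Counts like these often come from tallying whatever each probe lights up, so a parasite that neither probe labels goes unrecorded. Had ours arisen that way, I would want a genus probe on an adjacent section from every owl, however good the controls, and would leave any gap unassigned. But these megalomeronts were found by ordinary histology, and sequencing identified them all. None could have been lost through failed hybridization. I'll simply divide each lineage's count by the combined count for that bird and put the raw numbers alongside.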